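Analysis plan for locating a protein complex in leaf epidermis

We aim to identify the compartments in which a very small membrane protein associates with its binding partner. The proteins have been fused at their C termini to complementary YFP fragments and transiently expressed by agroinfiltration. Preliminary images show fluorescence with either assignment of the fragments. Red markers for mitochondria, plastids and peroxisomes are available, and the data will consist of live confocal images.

The primary analysis will compare localization between the reciprocal pairings. Either fragment may mask a targeting signal without preventing fluorescence, so selecting a pairing by brightness or tag size could omit an entire compartment.

1. Each pairing will be combined with each marker, giving six mixes. Negative controls will assess background assembly, and single-fluorophore controls will assess bleed-through.

2. The three strains in each mix will be infiltrated at an OD600 of 0.1 each and imaged after three days. A density series will then test whether the pattern depends on expression, as thresholds vary among constructs.

3. In three independent experiments, we will calculate Pearson and thresholded Manders coefficients for about ten regions per mix, with significance assessed by Costes randomization. Pairings will be displayed side by side and never pooled.

4. Time-lapse series will distinguish sustained co-movement from brief contact. Line profiles showing YFP beyond an internal marker will be treated as suggestive of an outer membrane location.

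5. Before assigning locations, we will repeat the comparison with N-terminal tags, giving priority to the small protein. We will examine its transmembrane flanks for basic residues that might direct targeting. Unassigned signal will prompt the addition of endoplasmic reticulum and Golgi markers.

6. Each protein will also be imaged alone, fused to an intact fluorescent protein. Locations requiring the partner will be described as possible recruitment, since YFP reassembly is effectively irreversible and can trap complexes.

7. Where configurations disagree, we will delete or mutate the suspected signal while tagging the opposite end. Loss of the same compartment will support masking by the tag. We will seek confirmation by immunolocalization of untagged protein.

Every result will be reported with its fragment assignment, terminus and infiltration density, and no organelle will be excluded on one configuration. The evidence behind these precautions is narrow, so we make no assumption about whether our constructs will disagree.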